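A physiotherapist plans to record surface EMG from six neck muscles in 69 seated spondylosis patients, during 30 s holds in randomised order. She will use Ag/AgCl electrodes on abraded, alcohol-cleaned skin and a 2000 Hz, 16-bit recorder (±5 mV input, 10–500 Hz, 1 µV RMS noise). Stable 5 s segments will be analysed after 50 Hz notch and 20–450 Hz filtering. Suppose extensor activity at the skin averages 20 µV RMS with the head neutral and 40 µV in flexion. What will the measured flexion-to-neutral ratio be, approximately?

The electrodes respond to any voltage difference between them, so the recorded RMS includes muscle activity, instrument and contact noise, and interference. Independent contributions add in quadrature. With 1 µV of recorder noise, neutral reads √401, or 20.02 µV, and flexion reads √1601, or 40.01 µV. The digitisation step is about 0.15 µV, and even peaks of a few hundred microvolts sit far inside ±5 mV. Slow electrode drift is removed by the high-pass filtering. None of these appreciably changes the ratio.

Cardiac activity, residual mains pickup and skin contact noise could add a background common to both postures, pulling the ratio towards one. Lowering it even to 1.8 would take about 12 µV RMS after filtering. With prepared skin, static holds, a notch filter and a 20 Hz cutoff removing much of the cardiac signal, a few microvolts is a more reasonable rough estimate. Even 5 µV would give 1.96. If the extensors were silent, this small background would remain, and if flexion had no effect, the ratio would be near one.

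Filtering also removes some real muscle signal, but it changes the ratio only if the fraction lost differs between postures. Most surface EMG power lies within 20–450 Hz, the notch is narrow, and brief, light holds should produce similar spectra, so the losses largely cancel.

The measured flexion-to-neutral ratio should be approximately 2.0, with any background likely to lower it by only a few percent at most.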